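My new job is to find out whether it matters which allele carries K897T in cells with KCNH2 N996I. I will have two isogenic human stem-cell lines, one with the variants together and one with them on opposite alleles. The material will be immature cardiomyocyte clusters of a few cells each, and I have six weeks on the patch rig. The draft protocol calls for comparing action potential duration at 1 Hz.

This is the very variant pairing for which paced clusters can miss a difference seen in spontaneous beats, at least in one genetic background. I could spend six weeks getting a misleading null.

So each perforated patch will start with stable, unstimulated beating and no holding current. From at least ten consecutive beats I want duration at 90% repolarisation, cycle length, upstroke velocity and take-off potential. The likely explanation is that faster potassium channel closure lets one line drift more positive before firing, a drift the stimulus pre-empts. Maximum diastolic potential alone could miss that.

Slower beating usually lengthens duration, so if my longer line is also slower, I will compare overlapping cycle lengths.

Then I will pace the same clusters at 1 Hz, using 3 ms pulses at 1.2–1.3 times threshold, and log the fraction captured. I will blame pacing for a discrepancy only if the gap between lines clearly shrinks within those clusters.

Today I will amend the protocol to name both durations as endpoints, corrected for two tests.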